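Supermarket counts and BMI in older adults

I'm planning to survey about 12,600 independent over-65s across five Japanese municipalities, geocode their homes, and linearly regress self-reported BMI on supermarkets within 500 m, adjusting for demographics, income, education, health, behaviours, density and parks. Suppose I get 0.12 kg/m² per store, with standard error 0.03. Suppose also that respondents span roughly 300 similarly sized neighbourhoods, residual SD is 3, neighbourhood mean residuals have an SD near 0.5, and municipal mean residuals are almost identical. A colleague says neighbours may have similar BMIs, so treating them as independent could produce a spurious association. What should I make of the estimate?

Let's put a size on your colleague's concern, since neighbours share supermarket counts and their shared errors wouldn't average away. We have about 42 people per neighbourhood. Even with complete independence, neighbourhood mean residuals would have an SD of 3/√42, or 0.46. We see 0.5, only slightly more. The variance inflation is therefore roughly 0.25/0.214, or 1.17, corresponding to an intraclass correlation near 0.004. Even if neighbours have identical store counts, our standard error rises only to about 0.032.

Suppose we pessimistically treat the whole 0.5 as true neighbourhood variation. The inflation becomes about 2.1 and the standard error 0.044, still leaving the estimate 2.7 standard errors from zero. We would need roughly fourfold inflation to lose conventional significance. The nearly identical municipal residuals give no hint of a larger shared error above that level.

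Now we ask what else differs between people with many and few supermarkets. Uniform under-reporting of weight cancels from the slope, whereas reporting or residential preferences that track store access would not. Your adjustments cover the obvious routes, and nothing given identifies a remaining bias, though a cross-sectional survey can't establish cause.

We should read this as a small positive adjusted association that neighbourhood clustering doesn't explain. Report neighbourhood-clustered standard errors or a multilevel model, expecting about 0.12 kg/m² per store with a 95% interval of roughly 0.06 to 0.18. That is about 0.3 kg per store for someone 1.6 m tall.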